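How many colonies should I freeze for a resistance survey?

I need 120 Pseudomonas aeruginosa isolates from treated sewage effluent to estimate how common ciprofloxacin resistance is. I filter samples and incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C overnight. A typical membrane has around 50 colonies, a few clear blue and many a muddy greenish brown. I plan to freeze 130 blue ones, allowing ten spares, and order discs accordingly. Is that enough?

You would probably end up far short, with a resistance estimate describing mostly other species. In effluent, most true P. aeruginosa colonies are brown-tinged, while most purely blue or green ones are something else. Membranes also support organisms that cannot grow directly on this agar, which gives you a cheap way to remove them.

1. Use membranes with 10–80 colonies, and pick blue, green and brown ones, including mixed shades.
2. Allow 1.5 picks per isolate needed, so 120 × 1.5 = 180.
3. Restreak each directly on RAPID'P. aeruginosa agar, up to eight per plate. You will need at least 23 plates.
4. Incubate at 41.5 °C for 21 ± 3 hours, and keep streaks that regrow in a target colour.
5. Identify these by MALDI-TOF before susceptibility testing, since roughly one in ten may still be another organism.

Expect about a quarter of your picks to fail, with very little P. aeruginosa among the losses. About two thirds of the original picks should be usable. These proportions rest on limited evidence, so adjust them after your first batch.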